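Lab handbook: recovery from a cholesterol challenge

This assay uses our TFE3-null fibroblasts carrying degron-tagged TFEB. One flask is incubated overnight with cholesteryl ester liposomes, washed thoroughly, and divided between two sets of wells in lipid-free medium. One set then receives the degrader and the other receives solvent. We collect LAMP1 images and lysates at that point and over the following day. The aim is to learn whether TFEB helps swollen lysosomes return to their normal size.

Cells that lack TFEB and TFE3 during exposure may take in less lipid, and then each group needs a dose chosen to give the same internal amount. Here, both groups come from one flask, and loading ends before TFEB is removed. They start with the same cargo, so use the standard comparison.

1. Keep a single loading concentration, because the degrader cannot alter uptake that has already happened.
2. Blot for TFEB during recovery, since incomplete depletion could hide an effect.
3. Include cells given empty liposomes, with and without degrader, to reveal size changes unrelated to the ester.
4. Image all wells with shared settings, so that lysosome outlines are comparable.
5. Fit area = depletion + time + depletion × time, treating independently loaded flasks as blocks. The interaction tests whether recovery differs.
6. Interpret slower shrinkage as support for a TFEB role after uptake, because delivery was shared.

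If you adapt this assay to permanent knockouts, measure their uptake first. The deficit varies between laboratories and may or may not appear in yours.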